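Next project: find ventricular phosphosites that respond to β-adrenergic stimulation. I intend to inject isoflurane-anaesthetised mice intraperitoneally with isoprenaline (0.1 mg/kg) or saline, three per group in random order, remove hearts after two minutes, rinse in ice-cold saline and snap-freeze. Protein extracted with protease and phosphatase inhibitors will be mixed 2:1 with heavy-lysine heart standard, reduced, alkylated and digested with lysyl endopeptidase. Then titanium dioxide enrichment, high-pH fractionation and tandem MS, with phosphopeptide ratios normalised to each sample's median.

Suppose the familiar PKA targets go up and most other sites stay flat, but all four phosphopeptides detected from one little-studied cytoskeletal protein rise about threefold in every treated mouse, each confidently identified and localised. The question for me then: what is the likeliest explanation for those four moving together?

Consider what your protein experiences. Once isoprenaline reaches the myocyte, cAMP rises within seconds, PKA activates, and calcium transients strengthen. The protein has under two minutes among activated kinases before excision. Chilling, freezing and inhibitors then preserve its phosphates, and your raised PKA targets show that the stimulated state survived handling.

Four peptides rising together might suggest more protein, which median normalisation would not correct. However, tripling a cytoskeletal protein by synthesis or reduced turnover would generally take hours or longer, so two minutes effectively excludes that.

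The protein could instead loosen from the cytoskeleton and extract more readily, before your heavy standard is added. That would require at least two-thirds of it to be left behind in controls, followed by a large, selective release. This is conceivable with mild lysis and a discarded pellet, but unlikely with thorough denaturing extraction. Coordinated phosphorylation, meanwhile, is common, since sites on one protein share the same local kinases and phosphatases.

The likeliest explanation is a real increase in phosphorylation at several sites, through PKA or downstream signalling, starting from occupancies of about a third or less. The protein's unmodified peptides from other regions should stay flat in your unenriched digest, which would confirm this.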